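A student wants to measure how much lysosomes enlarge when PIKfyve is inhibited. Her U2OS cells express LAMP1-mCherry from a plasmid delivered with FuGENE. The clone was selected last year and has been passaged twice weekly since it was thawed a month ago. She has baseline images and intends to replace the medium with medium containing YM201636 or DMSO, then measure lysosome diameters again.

Enlargement depends on dissolved drug, which equals the amount added minus any lost. Leftover transfection reagent can cause such a loss by precipitating YM201636, which is why freshly transfected cells need at least three washes. This clone, however, met FuGENE last year, and repeated passaging has long since removed it. The loss due to reagent is therefore zero, and an ordinary medium change is appropriate. She should dose as intended, calculate the change in mean diameter for each dish, and subtract the average DMSO change from the average drug change.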